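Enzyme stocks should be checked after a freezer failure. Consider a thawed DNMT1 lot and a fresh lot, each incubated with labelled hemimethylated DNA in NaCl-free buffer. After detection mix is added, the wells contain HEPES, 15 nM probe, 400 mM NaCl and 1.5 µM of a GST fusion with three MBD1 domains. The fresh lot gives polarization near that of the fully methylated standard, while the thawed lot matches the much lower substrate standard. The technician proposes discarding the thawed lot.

The detection wells already contain 400 mM NaCl with 1.5 µM fusion protein, conditions that let tandem MBD1 distinguish product from substrate. Active enzyme can appear inactive when this reader is used near 150 mM without competitor DNA, because it then binds both forms alike. That cause is absent here. Since performance is uneven between laboratories, always check that the standards separate, as these do. The ordinary interpretation therefore stands: the thawed lot has no detectable activity in this test. Discard it and continue with the fresh lot, leaving the assay unchanged.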